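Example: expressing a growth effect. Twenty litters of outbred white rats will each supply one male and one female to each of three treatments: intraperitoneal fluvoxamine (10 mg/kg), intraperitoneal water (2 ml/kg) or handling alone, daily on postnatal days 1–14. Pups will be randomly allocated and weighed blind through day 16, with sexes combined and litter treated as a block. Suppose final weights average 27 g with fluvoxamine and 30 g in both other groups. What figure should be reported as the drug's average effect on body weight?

The first step is to choose the comparison. Water-injected pups experience the same handling and injections as the fluvoxamine pups, so the difference between these groups isolates the drug. The group that is only handled shows whether injection itself affects growth. Both control groups average 30 g, so there is no sign that it does, and either would give the same estimate.

Next, consider whether combining the sexes could distort the result. Males may be slightly heavier than females, but each treatment contains 20 of each, so that difference cancels. Even if one sex responded more strongly, the pooled figure would still be the average effect across the two sexes, which is the quantity requested. Likewise, every litter contributes equally to every treatment, so differences in litter size or maternal care cannot favor one group. Blocking by litter improves precision without changing the difference in means.

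The absolute effect is therefore 27 g − 30 g = −3 g. To express it as a percentage, divide by the control mean, since this represents what the treated pups would have weighed without the drug: −3/30 × 100 = −10%.

This percentage describes final body weight. The percentage reduction in weight gained would be somewhat larger, and calculating it would require the starting weights. A confidence interval should come from the litter-blocked analysis, as it cannot be obtained from the three means alone.

The figure to report is that **fluvoxamine lowered mean body weight on day 16 by 3 g, or 10%, relative to water-injected controls.**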